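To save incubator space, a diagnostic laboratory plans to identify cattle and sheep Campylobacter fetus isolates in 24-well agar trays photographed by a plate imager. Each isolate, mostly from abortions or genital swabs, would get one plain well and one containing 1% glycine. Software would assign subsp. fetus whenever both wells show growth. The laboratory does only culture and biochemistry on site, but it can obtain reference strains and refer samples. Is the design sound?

Make every tray call presumptive, and refer bovine reproductive isolates for genetic confirmation. The need follows from what a well measures.

Let L be the highest glycine concentration at which an isolate grows under your conditions. A positive 1% well shows only that L is at least 1%. That identifies fetus only if every venerealis has an L below 1%. However, mammalian venerealis, including biovar intermedius, can grow at 1%, and photographing the growth does not change that. The evidence is slim and the frequency unknown, so measure the limits in your own trays.

1. Obtain several genotyped strains of each subspecies, with intermedius well represented.
2. Fill wells with your own agar at 0, 1.0, 1.1, 1.2 and 1.5% glycine.
3. Inoculate duplicates from standardized suspensions and incubate them together.
4. Score the images blind, requiring good growth without glycine, and record each L.
5. Call the highest venerealis limit V and the lowest fetus limit F.

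A useful test concentration must exceed V without exceeding F. The first rule to try is growth above 1.1%, which here means growth at 1.2% or more. It is not proven superior, and it can misassign fetus or intermedius. The boundary may also shift with medium or inoculum.

If V is at least 1% but below F, place the cutoff in that gap. If only fetus grows at 1%, retain 1%. If V reaches F or duplicates disagree, report the subspecies as undetermined and request genetic typing.

Even a clean gap describes only a few controls, which may omit tolerant strains. Have consequential calls checked with ISCfe1 for venerealis and then tcyB, present in intermedius but missing from classical strains. Both have occasional exceptions, so conflicts go to genome phylogeny.

The two-well design is therefore insufficient. Replace it with the checked series and genetic referral.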